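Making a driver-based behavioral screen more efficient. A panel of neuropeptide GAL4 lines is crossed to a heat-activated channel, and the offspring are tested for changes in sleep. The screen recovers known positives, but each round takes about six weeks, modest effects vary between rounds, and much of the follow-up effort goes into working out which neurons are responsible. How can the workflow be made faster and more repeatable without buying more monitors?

I'd run a short, overlapping primary screen and reserve replication for hits.

1. Set crosses weekly, with virgins from one expanded effector stock, so monitors never wait for flies.
2. After acclimation, record one baseline day at 22°C, one at 29°C and one recovery day, using 16 flies per line.
3. Standardize age, sex, food and genetic background. Randomize positions, log temperature, and include an empty driver cross and a known positive in every run.
4. Score each fly's change from baseline against concurrent controls, since heat itself alters sleep.
5. Retest hits in two independent crosses with 32 flies and both parental controls before mapping.

For mapping, image expression during retesting, subtract nerve cord neurons with tsh-GAL80, then try existing split-GAL4 lines. Choose candidate neurons from your own images, since a driver may label only part of its peptide's published pattern. If mapping still dominates, screen sparse split lines directly, accepting narrower coverage.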